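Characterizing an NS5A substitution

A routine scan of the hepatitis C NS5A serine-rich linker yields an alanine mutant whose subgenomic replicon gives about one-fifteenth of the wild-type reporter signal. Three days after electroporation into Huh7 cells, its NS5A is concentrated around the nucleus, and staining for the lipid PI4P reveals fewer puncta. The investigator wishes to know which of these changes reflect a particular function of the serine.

Either change might accompany any loss of replication. The essential comparison is therefore with other replicons that are just as impaired for unrelated reasons.

Select preferably two, such as domain II substitutions. Establish the match at the imaging time, using luciferase readings L:

Relative replication = [L(72 h)/L(4 h)] for the mutant ÷ [L(72 h)/L(4 h)] for wild type.

Viral protein should be similarly reduced. Process the test mutant, matched controls, wild type, a phosphomimetic and a polymerase-dead background control together, at comparable confluence. In randomly chosen positive cells, record punctum number and shortest distance to the nuclear outline separately. Compare per-cell summaries across independent experiments.

A change absent from the matched controls is not explained by reduced replication alone, although it need not cause that reduction. A shared change has unproven specificity. PI4P counts can fall in controls with normal distribution, so redistribution is stronger evidence.

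Expressing NS3-5B from a plasmid is a useful complement but cannot settle the question. Some mutants cluster only from plasmids, and reports differ on whether S225A, which clusters during replication, also does so without it. Because findings are mixed between laboratories, check either plasmid outcome in your own replicating cells.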